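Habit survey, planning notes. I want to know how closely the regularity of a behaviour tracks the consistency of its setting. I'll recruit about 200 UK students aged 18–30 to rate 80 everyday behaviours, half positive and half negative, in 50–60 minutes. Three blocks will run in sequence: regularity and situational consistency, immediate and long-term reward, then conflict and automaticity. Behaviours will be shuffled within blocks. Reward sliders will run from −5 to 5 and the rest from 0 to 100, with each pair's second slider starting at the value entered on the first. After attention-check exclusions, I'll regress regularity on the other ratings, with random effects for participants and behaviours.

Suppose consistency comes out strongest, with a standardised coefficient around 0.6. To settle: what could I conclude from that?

Each participant gives 480 ratings in 50–60 minutes, or about six to seven seconds per rating. That is feasible, but repetitive enough to reward shortcuts, and the interface supplies one. The consistency slider starts at the regularity value just entered, so leaving it alone, or adjusting it too little, copies the outcome into the predictor.

The effect need not be extreme to matter. As a rough illustration with similar variances, if the true correlation were 0.3 and a quarter of responses stayed at the default, the observed correlation would be about 0.25 + 0.75 × 0.3, or 0.48. Copying on a little over 40% would give 0.6, and incomplete adjustment on the other trials would lower that requirement. Such carry-over is plausible across 80 pairs. Reward and automaticity are rated in other blocks and get no equivalent link to regularity, so the ranking is biased too. Shuffling and random effects cannot remove copying within a pair, and people who anchor can still pass attention checks.

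A coefficient of 0.6 would therefore probably overstate the association, and would not establish that consistency is the strongest predictor. A real positive relationship is likely, but its size could not be separated from the slider effect, even by dropping identical pairs. Before recruiting, the sliders should be changed to have no preset value, with regularity and consistency placed in separate, counterbalanced blocks and earlier answers hidden.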